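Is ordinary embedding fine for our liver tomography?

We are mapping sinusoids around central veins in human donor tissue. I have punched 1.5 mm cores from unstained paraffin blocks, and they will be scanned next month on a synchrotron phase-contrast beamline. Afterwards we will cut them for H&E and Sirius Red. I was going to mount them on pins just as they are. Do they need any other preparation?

Best answer: Mount them as planned. Weak contrast in wax is chiefly a worry on laboratory scanners, with their limited flux and coherence. There, if a careful paraffin pilot fails, freeze-drying fixed liver reveals its structure and permits later histology, although only about 30% of the volume may be left.

You are using a synchrotron, whose beam makes paraffin a reasonable choice, so there is no reason to accept that shrinkage. Scan, reconstruct with phase retrieval and section normally. Experience varies between facilities, so compare one core's images with its slides.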